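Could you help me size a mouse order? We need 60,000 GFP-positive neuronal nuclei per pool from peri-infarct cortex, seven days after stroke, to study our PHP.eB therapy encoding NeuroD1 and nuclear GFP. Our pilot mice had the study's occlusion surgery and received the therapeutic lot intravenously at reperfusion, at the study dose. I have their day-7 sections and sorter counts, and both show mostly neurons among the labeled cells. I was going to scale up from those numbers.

Counts like yours arise when a circulating vector crosses the brain's endothelium, reaches cells and expresses strongly enough to be detected. Injury and cargo can both change the resulting pattern, which is why a pilot using healthy mice or a GFP-only substitute can badly misjudge a therapy. Your pilot used the therapeutic vector in the same stroke model, with matching dose and timing. You can scale up from it as you intended.

1. For each pilot mouse, take the number of GFP-positive nuclei actually recovered from peri-infarct cortex. Use the sorter counts, since they already include preparation losses.
2. Find the fraction of those nuclei that were NeuN-positive, using the gates you will apply in the main experiment. Your sections already support the neuronal majority.
3. Multiply the recovered count by that fraction for each mouse. Average these yields, and note how far the poorest preparation falls below the average.
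4. Divide 60,000 by the yield per mouse and round up. Purely as an illustration, 20,000 recovered nuclei at a neuronal fraction of 0.8 would give 16,000 per mouse, so you would need four mice per pool. If your yields vary widely, use a value toward the low end.
5. Multiply by the number of independent pools your analysis requires. Each pool counts as one biological replicate, however many mice go into it.
6. Divide that total by the proportion of mice that normally survive your surgery and meet your inclusion criteria. Round up again to get the order for this treatment group.
7. Keep the strain, age, dissection boundaries and isolation protocol the same as in the pilot, and record the yield of each sort as routine quality control.

You can place the order without running another mapping experiment.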